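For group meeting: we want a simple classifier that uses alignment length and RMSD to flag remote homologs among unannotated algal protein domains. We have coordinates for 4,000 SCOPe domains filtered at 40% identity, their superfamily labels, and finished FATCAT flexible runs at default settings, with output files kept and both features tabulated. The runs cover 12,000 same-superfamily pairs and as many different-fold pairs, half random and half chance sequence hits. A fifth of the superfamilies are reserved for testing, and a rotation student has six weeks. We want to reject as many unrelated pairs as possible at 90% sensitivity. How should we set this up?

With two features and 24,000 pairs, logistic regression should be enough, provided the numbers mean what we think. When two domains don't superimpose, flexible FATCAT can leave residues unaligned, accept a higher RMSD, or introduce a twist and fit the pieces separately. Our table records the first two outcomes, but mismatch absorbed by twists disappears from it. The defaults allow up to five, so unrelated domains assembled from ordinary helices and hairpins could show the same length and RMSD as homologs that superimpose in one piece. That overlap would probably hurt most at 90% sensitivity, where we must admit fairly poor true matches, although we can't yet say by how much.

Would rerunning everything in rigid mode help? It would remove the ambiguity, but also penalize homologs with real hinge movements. A rerun would also throw away the residue matches that flexibility helped us find. Can we keep those and still measure the mismatch that the twists absorbed? We can, because choosing matches and scoring them are separate steps. If we superpose all matched residues at once in their original positions, fragments that agree locally but sit in different places will give a large RMSD. That ought to hurt different-fold pairs more than most homologous single domains, although some hinged relatives will pay a price too.

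So the student's first job is to parse the saved alignments and calculate one untrimmed, rigid Cα RMSD per pair from the unbent coordinates. We'll train logistic regression on this value and length, choosing the threshold for 90% sensitivity by cross-validation grouped by superfamily. The same model built on the tabulated RMSD will be our baseline. A single evaluation on the reserved superfamilies, with chance sequence hits reported apart from random pairs, will show whether rescoring helped before we turn to the algae.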